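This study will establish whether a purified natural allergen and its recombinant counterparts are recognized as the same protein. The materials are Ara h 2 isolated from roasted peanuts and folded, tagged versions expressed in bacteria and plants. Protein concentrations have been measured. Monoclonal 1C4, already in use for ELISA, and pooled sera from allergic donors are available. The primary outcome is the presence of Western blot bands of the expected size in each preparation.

**Primary condition.** Identity will be judged from reduced samples. Without reduction, 1C4 can give no signal with roasted peanut Ara h 2 while detecting recombinants normally. We will therefore not accept a recombinant band, ELISA performance or the protein's disulfide content as grounds for omitting DTT.

**Procedure.**

1. We will make 4× buffer from 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol and a trace of bromophenol blue, in batches with and without 300 mM DTT.
2. Each preparation will be divided and combined 3:1 with each buffer, giving 75 mM DTT in the reduced portions.
3. After 10 minutes at 95 °C, we will load 2 µg per lane on three gels, spacing the two conditions apart to limit diffusion of reductant.
4. The first gel will be stained with Coomassie.
5. The second will be transferred to nitrocellulose, probed with 1C4 (1:1,000) and alkaline phosphatase anti-mouse antibody (1:5,000), and developed with BCIP/NBT.
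6. The third will be blotted with pooled sera (1:10) followed by anti-IgE. Sera recognize multiple epitopes and depend less on sample preparation.

**Decision rules.** Two 1C4 bands near 16–18 kDa in the reduced natural lane will support identity, even if its non-reduced partner is empty. Tagged recombinants should run slightly higher. Where staining and sera are positive but 1C4 is negative, we will suspect epitope recognition before absence or misfolding. Later blots will use the condition that reveals the natural protein. Monoclonal intensities will not be used to compare natural and recombinant amounts.

**Limits.** Support for this default is qualitative and confined to one antibody and roasted material. The mechanism is unknown, and we will draw no conclusions about the effect of roasting or about ELISA. Any replacement antibody will be tested both ways, since some need intact disulfides.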